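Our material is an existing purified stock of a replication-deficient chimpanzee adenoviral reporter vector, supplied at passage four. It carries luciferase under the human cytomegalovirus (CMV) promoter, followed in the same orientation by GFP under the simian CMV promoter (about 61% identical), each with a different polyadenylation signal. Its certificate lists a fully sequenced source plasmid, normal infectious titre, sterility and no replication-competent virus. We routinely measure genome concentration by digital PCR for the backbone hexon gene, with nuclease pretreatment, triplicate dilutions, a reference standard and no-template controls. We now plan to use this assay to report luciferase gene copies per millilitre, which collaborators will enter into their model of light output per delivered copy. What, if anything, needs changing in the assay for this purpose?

The existing assay is well controlled for counting packaged genomes. Nuclease removes unprotected DNA, the dilutions expose saturation, and the standard and blanks address drift and contamination. The new use adds an assumption, however, which is that every genome carrying hexon also carries luciferase.

The cassette offers a specific way for that to fail. Recombination between the two promoters, which face the same direction, would delete the intervening luciferase gene while leaving GFP behind a hybrid promoter. The different polyadenylation signals remove another possible repeat but do not prevent this event. An overall identity of 61% should make it rare, although recombination depends on local stretches of identity, and CMV enhancers share short repeated motifs.

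The question is then whether a rare deletion would stay rare. Rescue and four passages involve several rounds of replication, plausibly eight or more. Over eight rounds, a variant starting at one in a thousand stays below 1% with a 20% advantage per round, but reaches about 20% with a twofold advantage. Neither figure is known here, and shedding a strongly expressed cassette could confer an advantage. An early event during rescue would need less selection still. Low passage number therefore cannot guarantee that the deleted fraction is negligible.

The certificate does not close this gap. The sequence describes the plasmid before amplification, and a deleted vector would be expected to remain infectious, sterile and replication-deficient. Even GFP expression and a bright luciferase signal would be compatible with a mixed stock. If 20% of genomes lacked luciferase, hexon would overstate its copies by 25%, and the collaborators would underestimate light per copy by 20%, with every assay control passing.

The stock may well be intact, but the required quantity is easy to measure directly. I recommend adding a validated primer and probe set within the luciferase coding sequence, duplexed with hexon under the existing pretreatment and controls. Report copies per millilitre from the luciferase channel.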